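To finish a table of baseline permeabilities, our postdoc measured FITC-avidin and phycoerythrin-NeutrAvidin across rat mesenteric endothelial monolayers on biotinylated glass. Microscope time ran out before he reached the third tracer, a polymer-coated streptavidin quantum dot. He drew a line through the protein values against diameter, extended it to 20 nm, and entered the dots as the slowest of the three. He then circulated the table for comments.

Delete the extrapolated entry and measure the dots directly. A size trend holds only for tracers sharing a route, and this line describes junctions. Streptavidin dots appear to cross cell bodies instead, so their apparent permeability may be about four times avidin's, leaving his estimate more than tenfold too low. He should record their accumulation as he did for the proteins and compare the deposits with cell outlines, looking for diffuse signal away from borders. Support for this route is limited, so he should also remove the cells to confirm that the dots reached the glass.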